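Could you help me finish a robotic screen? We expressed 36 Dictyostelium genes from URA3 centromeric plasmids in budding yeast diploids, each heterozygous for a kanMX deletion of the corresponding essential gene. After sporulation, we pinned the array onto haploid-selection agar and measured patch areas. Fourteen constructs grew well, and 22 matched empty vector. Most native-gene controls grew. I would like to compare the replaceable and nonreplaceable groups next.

Each patch grows from a pinned mixture of cells, so its area combines rescued haploids with any background that escapes selection. Weak rescue can disappear in that total. Selection plating may miss roughly a third of true replacements, and a growing native control shows only that strong rescue is visible.

Hold the comparison until you have done the following.

1. Confirm plasmid dependence for the fourteen positives.
2. Dissect tetrads for all 22 others, with empty-vector and native controls, on nonselective agar. Allow a week.
3. Replica-plate onto G418, uracil dropout and 5-FOA. Rescued spores grow on only the first two. Include tiny colonies and third survivors, since some spores inherit no plasmid.
4. Begin with twenty tetrads, continuing until about fifteen wild-type spores carry the plasmid.
5. Count recurring rescue as complementation, partial if colonies are consistently smaller than with the native gene. Call a negative only if none appears and the native gene rescues. Native failure or surviving empty-vector deletion spores leaves the gene unresolved.

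That miss rate is loosely supported and labs disagree, so check yours by tabulating pinning and dissection separately.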